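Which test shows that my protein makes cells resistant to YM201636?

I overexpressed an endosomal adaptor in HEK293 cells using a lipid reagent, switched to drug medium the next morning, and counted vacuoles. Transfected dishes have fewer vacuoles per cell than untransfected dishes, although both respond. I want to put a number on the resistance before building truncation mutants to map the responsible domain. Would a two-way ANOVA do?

An ANOVA on those counts is the standard move, but it cannot separate resistance from underdosing. YM201636 can precipitate with the transfection reagent left after one medium switch, and only your apparently resistant dishes contained reagent. Their remaining vacuoles do not settle it, because partial doses also produce vacuoles.

Before cloning anything, repeat with **three or more washes ahead of the drug**. Include empty-vector, mock-transfected and untransfected groups, each with vehicle controls. Wash all alike, using 2 mL of warm, drug-free complete medium per 35 mm dish each time, and keep the cells moist. Then dose from one batch made in fresh medium.

Examine the dishes for crystals after addition and before counting, alongside transfected vehicle controls. If crystals appear, or mock cells respond less than untransfected ones, wash more before raising the concentration. The precipitation is an unquantified bench finding, so these controls are how you assess it for your reagent.

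Then test the construct-by-drug interaction for adaptor versus empty vector across independent experiments. If resistance persists, ideally with apilimod too, start your truncations.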